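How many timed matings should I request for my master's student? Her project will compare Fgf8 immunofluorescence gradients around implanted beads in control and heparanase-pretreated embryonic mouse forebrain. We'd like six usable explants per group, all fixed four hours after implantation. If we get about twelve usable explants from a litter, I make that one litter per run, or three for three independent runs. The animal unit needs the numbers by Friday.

Budget for three fixation times, which triples your estimate. By four hours, beads in heparanase-treated forebrain have only about half their Fgf8 signal, while control beads are undiminished. With that endpoint alone, she couldn't tell what the tissue was contributing.

She needs separate explants at one, two and four hours. Both early times matter, because the treated profile is above control at the first and beneath it at the second, before all but disappearing.

On your assumptions, 2 treatments × 3 times × 6 explants gives 36 explants, or three litters per run. Process both treatments in parallel at each time.

Have her stain sections together, image at one exposure without saturation, and measure a narrow strip at each bead's outer edge, correcting for background. She can ascribe gradient differences to tissue only when the groups' beads agree within the scatter between explants, as expected at one and two hours. At a depleted endpoint she should report the depletion and say that source and tissue effects remain entangled.

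For three runs, request enough matings to yield nine litters.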